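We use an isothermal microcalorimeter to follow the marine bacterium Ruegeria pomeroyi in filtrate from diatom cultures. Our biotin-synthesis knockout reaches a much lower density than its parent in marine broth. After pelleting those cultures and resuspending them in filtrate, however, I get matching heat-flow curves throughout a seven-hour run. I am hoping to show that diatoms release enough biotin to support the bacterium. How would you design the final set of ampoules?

Spend your ampoules on different culture histories. Biotin stays attached to its enzymes through pelleting and works repeatedly, so inherited biotin could produce the same heat curve as biotin from diatoms. Sixteen times the necessary amount would last about four doublings. Low yield in marine broth cannot tell you how much is necessary in filtrate.

Run a biotin dilution series in defined seawater medium, checking that the knockout depends on it. Pick a level giving a reduced crop of viable cells. Raise each strain at that level and at a saturating one, then divide all four cultures between unsupplemented and biotin-supplemented filtrate, making eight conditions. Work out the rescue concentration separately.

Start with fewer cells so that more generations fit before oxygen runs short. Heat reports metabolism, so also plate parallel samples and calculate log2(final count/starting count).

An early plateau in the biotin-limited knockout alone, relieved by supplementation, suggests that reserves drove your original trace. Prolonged parent-like multiplication makes diatom supply worth testing directly. The precedent involves a quinone in one species, so your ampoules must establish whether biotin behaves similarly.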